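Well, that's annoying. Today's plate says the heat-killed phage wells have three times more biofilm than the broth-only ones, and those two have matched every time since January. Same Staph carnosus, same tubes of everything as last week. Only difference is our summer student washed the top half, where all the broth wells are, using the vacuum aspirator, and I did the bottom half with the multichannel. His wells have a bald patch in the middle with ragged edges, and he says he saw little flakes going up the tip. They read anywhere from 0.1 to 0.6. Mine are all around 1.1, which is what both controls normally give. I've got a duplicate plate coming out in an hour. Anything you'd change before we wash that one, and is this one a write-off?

The aspirator almost certainly stripped the biofilm. Bald patches, flakes going up the tip and your wells reading the usual 1.1 all say that the broth wells lost material, so there's no reason to suspect the heat-killed phage.

For the duplicate, I'd do the following:

- Wash the whole plate with the multichannel, with one person using your usual volumes and number of washes.
- Tilt the plate, keep the tips against the wall and off the bottom, and draw up slowly. Run the wash liquid gently down the side.
- Look at the wells before washing and again before staining, and note any torn ones before you see the readings.

If both controls come back near 1.1, that settles it.

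Today's plate is a write-off for anything involving the top half, including wells that look intact. If the bottom half contains both live and heat-killed wells, that comparison is still usable. Photograph the plate and record why you excluded the rest.

Next time, spread each condition across both halves so that a handling difference can't masquerade as a treatment effect. Your student's report of the flakes was useful, so tell him, and let him practice with the multichannel on a spare biofilm plate until his readings match yours.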